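Chill and fix bloodstream trypanosomes cold to stain proteins beneath the coat

In bloodstream African trypanosomes, formaldehyde fixation directly at 37°C leaves some proteins beneath the variant surface glycoprotein (VSG) coat undetectable by immunofluorescence. Adding 0.1% Triton X-100 does not restore the signal. The same proteins stain without detergent when cells are chilled, pelleted, resuspended and fixed at 0°C, so use that procedure for shielded or unknown targets.

This is not a like-for-like comparison of fixation temperatures, because chilling, spinning and resuspension might themselves expose epitopes. The likely reason for the loss is that warm fixation cross-links VSG into a barrier over shorter proteins, although direct formaldehyde damage to the epitopes also fits. Following the whole procedure works whichever explanation is right.

1. Chill the centrifuge to 4°C. Put 6% paraformaldehyde and buffer on ice. PBS at pH 7.5 with 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine is a workable buffer.
2. Dilute the warm cells immediately with five volumes of ice-cold buffer.
3. Pellet at 11,000 g for 2 minutes at 4°C.
4. Resuspend in ice-cold buffer and add an equal volume of cold fixative, giving 3%. Hold at 0°C for 10 minutes.
5. Wash twice and settle the cells on poly-lysine.
6. Block for an hour in 5% BSA with 0.1 M methylamine, then stain with primary antibody overnight and secondary antibody for an hour, all at room temperature. For potentially internal targets, include 0.1% Triton during blocking and primary antibody incubation.

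Keep the tubes on ice during fixation, since bench experience suggests that intermediate temperatures weaken the signal.

The effect holds for GPI-PLC and ISG-70 stained with polyclonal antibodies in bloodstream Trypanosoma brucei. Other shielded proteins, antibodies and VSG variants may differ, but do not assume warm fixation is safe for them. Warm fixation still works for VSG and, with Triton, for tubulin, so neither control reveals this false negative. Use a known shielded protein as your positive control and a null mutant to establish specificity.

Staining that needs the cold procedure but no detergent suggests a shielded surface protein, though an exposed, formaldehyde-sensitive epitope could look identical. Confirm a surface location by non-penetrating labelling.

If your experiment requires warm fixation of a new target, first split one suspension between direct 37°C fixation and the cold procedure, staining each with and without Triton and imaging at identical settings. Rely on warm fixation only if it preserves the signal.

By default, chill, pellet, resuspend and fix at 0°C.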